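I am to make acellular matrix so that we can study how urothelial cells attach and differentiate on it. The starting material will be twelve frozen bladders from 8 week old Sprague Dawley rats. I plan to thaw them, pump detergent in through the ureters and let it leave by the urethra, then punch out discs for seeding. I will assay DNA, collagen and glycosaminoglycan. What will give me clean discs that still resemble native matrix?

A bladder that fills with detergent retains two to three times the DNA per wet weight of one draining through a cut apex, and it has substantially less collagen and glycosaminoglycan. The reason is unsettled, but my plan would give the cells a dirtier, depleted surface. Discs don't require a closed organ. I will therefore cut off each apex first, then perfuse both ureters at a pump rate of 3 ml/min with 1% Triton X-100 for 6 hours, deionized water for 1 hour and 1% SDS for 2 hours, washing thoroughly before seeding.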